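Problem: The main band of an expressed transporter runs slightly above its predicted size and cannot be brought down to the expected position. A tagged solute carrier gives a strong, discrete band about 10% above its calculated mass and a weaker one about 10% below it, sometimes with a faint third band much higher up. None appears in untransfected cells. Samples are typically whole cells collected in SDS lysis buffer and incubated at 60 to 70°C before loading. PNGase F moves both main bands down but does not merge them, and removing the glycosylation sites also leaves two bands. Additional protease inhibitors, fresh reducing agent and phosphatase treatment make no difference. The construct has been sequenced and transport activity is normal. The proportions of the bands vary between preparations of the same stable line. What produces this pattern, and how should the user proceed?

The strong upper band is most likely an aggregate, and the lower one the glycosylated monomer, since multipass proteins bind SDS atypically and often run fast. Direct SDS lysis and heating, even at 60 to 70°C, can irreversibly aggregate a variable fraction into a sharp band well short of dimer size. Aggregates carry glycans too, so PNGase F shifts both. The faint high band is probably a larger aggregate.

Size alone cannot prove this, so compare preparations. Extract pelleted membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clear, and leave in reducing sample buffer overnight at room temperature. Run this beside your usual preparation. The lower band should now dominate.

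Also split the unheated sample and incubate for 10 minutes at room temperature, 37, 50, 65, 80 and 95°C. Image any fluorescence in the unfixed gel, then blot.

- If upper bands grow at the lower band's expense, suspect aggregation and skip heating.
- With a GFP tag, if only the lower band fluoresces and heat converts it to the upper one, tag unfolding is another explanation, since folded GFP fusions run fast. Again, skip heating.
- If both bands survive gentle preparation, the transporter may retain structure. Try more SDS per unit protein, or add 6 to 8 M urea at room temperature.
- If nothing changes the ratio, check for cleavage or an alternative start site with antibodies against both ends.

With normal transport, there is no reason to rebuild the construct or chase the predicted position. Standardize extraction, temperature, time and protein concentration, and quantify both bands together. Shear unheated whole-cell lysates or treat them with nuclease before adding SDS so they load cleanly.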